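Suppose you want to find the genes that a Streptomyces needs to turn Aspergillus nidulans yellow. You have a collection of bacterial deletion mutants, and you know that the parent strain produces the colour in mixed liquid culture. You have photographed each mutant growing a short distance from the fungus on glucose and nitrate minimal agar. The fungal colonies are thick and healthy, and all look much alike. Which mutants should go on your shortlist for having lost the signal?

You cannot choose any yet, because a screen for loss of a signal needs a parent that scores clearly positive on the same plates. Even minimal agar supports mycelium so dense that induced colour barely shows, possibly because each cell gets too little inducer.

So make the fungus grow thinly. Pour buffered salts agar with no added carbon or nitrogen, and cut two 15 mm wells. Fill one with Aspergillus minimal agar and the other with M79 agar for the bacterium, then inoculate each organism on its own plug. The fungus feeds there and spreads outward as a sparse sheet. After about a week at 30°C, look for yellow on the side facing the bacterium.

Start with the parent, trying several separations until colour comes before contact. Check that the fungus alone stays uncoloured, and use dialysis tubing around the bacterium to exclude hidden contact. The evidence for this layout is qualitative and comes from one pairing, so those checks matter. Then rerun your mutants, and shortlist those that grow normally but leave the thin mycelium pale.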